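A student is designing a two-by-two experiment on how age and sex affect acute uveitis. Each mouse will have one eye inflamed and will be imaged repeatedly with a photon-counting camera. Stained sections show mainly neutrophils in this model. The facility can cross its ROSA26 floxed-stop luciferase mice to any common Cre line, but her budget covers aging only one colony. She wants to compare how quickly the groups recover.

**Which driver should she pay for, and why?**

She should choose LysM-Cre. The tempting neutrophil driver, S100A8-Cre, can show no dependable difference between eyes in living mice despite heavy infiltration, possibly because glowing skin masks the eye. That would leave her with no recovery curve. Since LysM also labels other myeloid cells, she must measure the neutrophil fraction separately.

**What number should she compare across groups?**

She should use D = (inflamed eye flux − fellow eye flux) / head fur flux, taking all three readings from the same session. Background can move severalfold between visits, so one eye's change from baseline can greatly exaggerate disease. A sensitive detector records that background too.

**What should she establish before aging the colony?**

Support for the driver ranking is slim, so she needs a pilot in live animals. D should rise above baseline and sham levels and track flow cytometry. If tomography confirms uveitis but D stays flat, she should image cleaned, excised globes. Contrast seen only after dissection points to masking by neighboring tissue.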